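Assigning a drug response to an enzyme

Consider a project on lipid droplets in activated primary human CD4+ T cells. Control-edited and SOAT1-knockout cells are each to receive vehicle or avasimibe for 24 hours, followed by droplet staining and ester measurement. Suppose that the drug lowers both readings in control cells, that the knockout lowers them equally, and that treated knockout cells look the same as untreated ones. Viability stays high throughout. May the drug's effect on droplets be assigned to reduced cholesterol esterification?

Yes, it may. Such an assignment goes wrong when it rests only on avasimibe, a fall in esters and good viability. In these cells the drug also suppresses glucosylceramide synthase, so plasma membrane hexosylceramide declines and ceramide increases. An experiment with the drug alone cannot tell which pathway produced the response, and needs sphingolipid measurements and comparisons with pactimibe and eliglustat.

This design, however, contains a genetic test with two informative results. Removing SOAT1 reproduces the droplet response, which shows that losing the enzyme is sufficient. Adding avasimibe to the knockout then changes nothing. If the drug were reducing droplets through sphingolipids, independently of SOAT, it should still do so in cells lacking the enzyme. Together these results answer the question that the extra inhibitors would have addressed.

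Analyse the four groups in the ordinary way, comparing drug with vehicle within each genotype and knockout with control under vehicle. Present those comparisons together, and attribute the loss of droplet staining to inhibition of cholesterol esterification.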